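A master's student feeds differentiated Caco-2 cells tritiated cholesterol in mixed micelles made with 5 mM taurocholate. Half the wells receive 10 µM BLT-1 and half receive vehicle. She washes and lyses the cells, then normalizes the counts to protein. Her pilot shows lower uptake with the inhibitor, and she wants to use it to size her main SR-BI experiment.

**What should she check first?** She should check the tracer. In this system, 22-NBD-cholesterol can miss inhibition that more than halves 21-methylpyrenyl-cholesterol uptake, regardless of replication.

**Does that affect her?** No. Radiolabelled cholesterol depends on its carrier, so she runs an ordinary power calculation from her pilot's effect and variance.

**Must she add NBD as a passive control?** No, and it would need validating in her cells. Reports conflict, and its uptake can decline with high-dose ezetimibe in Caco-2 cells or SR-BI deletion in mouse macrophages.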